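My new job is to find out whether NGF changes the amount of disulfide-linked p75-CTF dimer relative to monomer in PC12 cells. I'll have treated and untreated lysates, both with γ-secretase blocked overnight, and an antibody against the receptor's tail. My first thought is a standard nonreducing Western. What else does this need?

I need a readable monomer band, and with no reductant this fragment can smear and barely show one. If that happens, I'll reach for 1% β-mercaptoethanol, which seems to lift the smear while leaving Cys257-linked dimer.

First I'll divide one lysate equally between 0% and 1% final, heat both alike, and load them apart on one gel. I want a cleaner lane with the dimer just as strong. Neither lane gives me true cellular proportions. If the check passes, both NGF and control samples get identical 1% preparation before I compare ratios.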